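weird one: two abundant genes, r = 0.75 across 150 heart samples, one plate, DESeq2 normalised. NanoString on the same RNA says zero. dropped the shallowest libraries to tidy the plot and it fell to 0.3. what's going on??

Most likely both genes still track library size after normalisation, and I'd believe the NanoString. Dropping the shallowest libraries narrowed the depth range, which would weaken that shared trend. I'd consider three causes.

1. My first suspect is that their counts aren't proportional to library size, which can happen even for abundant genes on one plate. DESeq2 applies one factor per sample, so two genes that are both overcorrected, or both undercorrected, move together.
2. The size factors may be biased by shallow or low-complexity libraries. Re-estimate them using only well-expressed genes. Check how many genes contributed originally, too, since the default excludes any gene with a zero in any sample.
3. The shallow libraries may also be poor libraries, with low input, degradation or amplification bias. That's worth checking, as 0.75 is a large artefact for one plate. Look at duplication, gene body coverage and mitochondrial fraction, which can vary a lot in heart. Remove failures using a QC threshold.

Plot each gene against log library size, L, then compute their partial correlation controlling for L, using Spearman on variance-stabilised values. If it's near zero, the shared trend explains your result. Also plot the log ratio of sequencing to NanoString against L for the panel's abundant genes. A similar drift in nearly all points to size factors, differing slopes to non-proportional counts, and shifts that vary with length or GC to library quality.

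The remaining 0.3 may be the same effect, so see whether it keeps falling as you raise the depth cutoff. If it survives that and the adjustment, check that both genes are above background and that the probes target the transcripts you're counting.

Other pairs may be inflated or hidden too, so correlate every normalised gene with L. Without dependence, about 95% should lie within ±0.16 for 150 samples. If many more fall outside, regress L out of each gene's log expression, or use RUV-III with pseudo-replicates if you have clear biological groups. Either can erase biology that tracks depth, so check that first, then recheck against NanoString.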